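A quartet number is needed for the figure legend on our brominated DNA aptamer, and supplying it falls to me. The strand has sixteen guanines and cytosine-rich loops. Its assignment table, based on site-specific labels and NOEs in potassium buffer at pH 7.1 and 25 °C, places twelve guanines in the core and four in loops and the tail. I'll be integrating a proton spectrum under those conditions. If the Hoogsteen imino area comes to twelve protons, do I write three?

Cytosines stacked over a quartet can go with missing iminos at neutral pH, as they do in one bromoguanine-substituted fold. If four of my guanines were unaccounted for, I'd titrate the folded sample toward pH 4 to look for them. Here, though, labels and NOEs locate all sixteen under the very conditions I'm using. The four outside the core have known positions and cannot be an unseen layer, so a single spectrum is enough. I'll normalize the area to one proton, divide the twelve by four, and put three quartets in the legend.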